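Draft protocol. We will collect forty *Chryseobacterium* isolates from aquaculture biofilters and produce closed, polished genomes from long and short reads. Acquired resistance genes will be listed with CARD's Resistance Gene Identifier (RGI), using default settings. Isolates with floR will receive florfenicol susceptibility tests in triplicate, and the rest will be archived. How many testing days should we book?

Comments. The usual fear would be genes broken across contigs, but closed genomes dispose of that. My concern is that an automatic score threshold chooses which isolates anyone examines. A threshold fitted to familiar examples drops unfamiliar ones without trace. Fisheries analysts meet this when they require a position inside the harbour to count a port call, and so miss boats that dock with silent transmitters.

Here a variant gene would go unrecorded, so you would book too few days and archive real carriers. In the related *Flavobacterium psychrophilum*, a full-length floR at 99% identity can miss RGI's bitscore cutoff and be hidden as Loose. For your genus that is only a suspicion, which these steps should settle.

1. Run RGI with `--include_loose`.
2. Filter provisionally at 80% identity or above and 80–120% of reference length, checking that alignments span most of the reference.
3. Run ResFinder on all forty genomes, retaining imperfect matches, and resolve conflicts by direct alignment.
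4. Book testing days from the resulting list of intact floR genes.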